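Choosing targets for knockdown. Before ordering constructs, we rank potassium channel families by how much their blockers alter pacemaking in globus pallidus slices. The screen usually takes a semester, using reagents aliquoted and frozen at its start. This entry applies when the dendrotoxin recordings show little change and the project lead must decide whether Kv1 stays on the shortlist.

Keep Kv1 on the shortlist until the negative result has been obtained with demonstrably active toxin. Frozen dendrotoxin can weaken within weeks, pushing a good target to the bottom of the ranking.

1. Work out the stock's age on each recording day, and flag anything beyond four weeks. This cutoff has no decay curve behind it, so use it to prompt testing.
2. Run a remaining aliquot through the screening rig while recording Purkinje cells. An increase in spontaneous inhibitory currents confirms both potency and delivery, whatever the stock's age.
3. If it fails or none remains, redo the flagged recordings with a fresh, verified batch. You cannot reconstruct when activity disappeared.
4. With fast synaptic transmission blocked, bring the interspike voltage back to its control value using steady current. Otherwise, sodium channel inactivation can mask a threshold decrease of 1.5 to 4 mV.
5. Take threshold at 10 V/s from averages of at least 50 peak-aligned spikes to limit noise. Drop Kv1 only when the confidence intervals rule out threshold and rate changes worth pursuing.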